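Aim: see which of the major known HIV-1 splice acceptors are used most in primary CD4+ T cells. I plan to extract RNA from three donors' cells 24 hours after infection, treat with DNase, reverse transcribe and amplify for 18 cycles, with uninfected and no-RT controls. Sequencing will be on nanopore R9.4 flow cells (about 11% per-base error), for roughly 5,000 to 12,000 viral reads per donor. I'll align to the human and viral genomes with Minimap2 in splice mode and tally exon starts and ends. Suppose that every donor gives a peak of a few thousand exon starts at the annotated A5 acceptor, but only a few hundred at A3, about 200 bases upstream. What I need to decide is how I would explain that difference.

I picture a viral transcript at 24 hours, when productively infected cells are making both completely and partially spliced messages. Splicing to A3 makes it a tat message, while splicing to A5 makes it nef or vpu/env. Extraction freezes that choice. An A3 transcript still contains the A5 sequence, but contributes no exon start there.

Next it is copied and amplified, carrying about 200 more bases than its A5 counterpart. Could that handicap explain the gap? A tenfold bias over 18 cycles needs roughly 14% more amplification of the shorter product every cycle. With adequate extension, I'd expect length to inflate the ratio modestly rather than create it.

In the pore it acquires reading errors, which can shift an aligned junction by a few bases. That could blur A5 with the nearby A4 acceptors in some reads, but won't move thousands of junctions 200 bases onto an annotated site.

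I'd explain the difference as real preferential use of A5. A3 is a weak acceptor restrained by splicing silencers, so tat messages are normally scarce, while A5 serves the abundant nef and vpu/env messages. I'd report roughly tenfold more A5 junctions in the RNA present at 24 hours, treating the exact ratio as approximate.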